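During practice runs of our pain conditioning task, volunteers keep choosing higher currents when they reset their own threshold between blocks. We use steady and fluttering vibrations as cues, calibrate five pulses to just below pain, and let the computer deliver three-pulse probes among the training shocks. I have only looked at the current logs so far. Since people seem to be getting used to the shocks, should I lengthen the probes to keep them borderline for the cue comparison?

Read the ratings before adding pulses. Self-chosen currents can hurt considerably more during automatic delivery, so most of your probes may already be painful despite the lower target and shorter train. Each reset repeats that bias. Plot current, mean rating and proportion painful by block, and suspect overcorrection if current and ratings both increase. Aim for roughly half of probes hurting, averaged over cues. If you are well above that, try two pulses or a lower target. Neither remedy is established, so verify it in another practice run, including that the strong shocks still hurt.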